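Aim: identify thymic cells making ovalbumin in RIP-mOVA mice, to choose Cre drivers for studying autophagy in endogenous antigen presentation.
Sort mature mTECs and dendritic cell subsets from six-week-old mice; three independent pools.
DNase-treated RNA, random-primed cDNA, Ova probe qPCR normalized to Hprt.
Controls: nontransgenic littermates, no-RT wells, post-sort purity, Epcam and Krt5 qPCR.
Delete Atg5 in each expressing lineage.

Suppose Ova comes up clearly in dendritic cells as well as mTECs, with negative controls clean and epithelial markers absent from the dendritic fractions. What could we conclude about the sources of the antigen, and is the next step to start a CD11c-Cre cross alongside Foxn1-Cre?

Clean nontransgenic and no-RT controls exclude cross-reaction and transgene DNA as explanations. Good sort purity and absent Epcam and Krt5 argue against contaminating mTECs. They also weigh against RNA acquired from engulfed epithelium, which should bring those abundant messages along with it. Transfer of ovalbumin protein to dendritic cells would produce no qPCR signal at all. The dendritic fractions would therefore contain real Ova RNA, probably transcribed there.

However, RNA containing the Ova amplicon is not necessarily the same molecule in both lineages. Random priming copies unspliced, truncated, antisense and nonpolyadenylated RNA as well as functional message, and a probe assay sees only a short stretch. RIP-mOVA is a randomly integrated transgene, so a neighboring or cryptic promoter active in dendritic cells could drive transcription through that stretch without producing membrane ovalbumin. Such RNA would be transgene-specific, dependent on reverse transcription and reproducible across all three pools. It would pass every listed control.

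The supported conclusion is thus that both populations contain Ova RNA, with mTECs the expected antigen source and dendritic cells still only a candidate. The cross would not readily settle the matter. Dendritic cells can present ovalbumin acquired from mTECs, and Atg5 also participates in processing phagocytosed material. A CD11c-Cre phenotype could consequently be mistaken for an effect on endogenous presentation after months of breeding. Protein staining or T cell stimulation with the same sorted cells would share that ambiguity.

A direct test is to put RIP-mOVA marrow into irradiated nontransgenic hosts, where the epithelium and pancreas cannot supply antigen. After reconstitution, assay sorted thymic dendritic cells with OT-I and OT-II cells, using nontransgenic and peptide-pulsed dendritic cells as references. Specific stimulation without added antigen would establish a hematopoietic source and, together with the qPCR, justify the dendritic deletion. Its absence would leave too little support for that cross. Start Foxn1-Cre now, and hold CD11c-Cre for the chimera result.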